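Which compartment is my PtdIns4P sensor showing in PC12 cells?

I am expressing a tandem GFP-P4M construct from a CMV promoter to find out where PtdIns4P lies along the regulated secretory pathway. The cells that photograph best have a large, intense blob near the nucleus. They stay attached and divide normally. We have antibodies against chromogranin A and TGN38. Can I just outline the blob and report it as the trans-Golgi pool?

Best answer: Find out first whether the sensor has rearranged your granule cargo. A plentiful, tight-binding probe can make the object it lights up. In Toxoplasma, P4M does this by causing small vesicles of dense granule cargo to collect close to the Golgi, and the parasites keep multiplying normally. The presumed reason is that the sensor monopolises the lipid. That does not establish the same effect in PC12 cells, but you can check it directly.

1. Prepare cultures with no sensor, your current sensor, non-binding P4M K568A and a weak binder such as GOLPH3. Plan to drop the tandem for mapping, because two domains should hold the lipid even harder. GOLPH3 has its own Golgi functions in mammals, so express it sparingly.
2. Stain every culture for chromogranin A. With GFP hidden, call the pattern dispersed, clustered or absent in 50 or more cells per condition, in each of three replicates. This is the decisive test. Some cargo normally lies near the Golgi, so look for an excess over sensor-free cells. A diffuse mutant signal alone only tells you that labelling requires binding.
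3. Group cells by total GFP and find the range in which cargo still looks untouched. Do this for the weak binder too.
4. Compare the sensor's overlap with TGN38 and chromogranin A across those groups. Be wary if rising brightness brings more cargo overlap and less TGN38 overlap.
5. Analyse dividing cells separately, because their Golgi reorganises.
6. If cargo clumps, compare its secretion with that of sensor-free cells and examine vesicle size by electron or super-resolution microscopy. Poorer release and undersized vesicles would strengthen the case for an artefact.

Report the locations you see in the undisturbed range, even if those pictures are less attractive, and avoid reading relative pool sizes from them. If the blob and a cargo clump appear together only at high sensor levels, describe the structure as sensor-induced.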